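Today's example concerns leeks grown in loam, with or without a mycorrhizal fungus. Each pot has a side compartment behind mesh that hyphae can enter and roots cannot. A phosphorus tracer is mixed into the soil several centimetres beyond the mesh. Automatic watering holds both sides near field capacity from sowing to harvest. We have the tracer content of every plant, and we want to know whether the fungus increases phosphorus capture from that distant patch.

Your first instinct is probably to subtract uptake in the controls from uptake in the colonized plants, and here you would be right.

When would that get you into trouble? It can mislead when you measure water depletion behind mesh in drying loam. The soil can lose hydraulic contact with the fabric, probably through shrinkage, leaving control compartments artificially wet. Hyphae then look helpful just for reconnecting the two sides, and you need fungus-free soil with and without mesh to judge them fairly.

But look at the watering. These pots stayed near field capacity on both sides throughout, so the drying that breaks contact never happened. Phosphate also moves very slowly through soil whether or not there is a partition. There is no reason to run a drying calibration.

Go ahead, then. Multiply tracer concentration by dry mass for each plant, correct for radioactive decay, and total it by pot. Take the difference between treatment means and calculate its confidence interval, with pots as replicates. Make the usual checks that roots stayed out and controls stayed uncolonized. A clearly positive difference means that the fungus increased capture from the patch.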